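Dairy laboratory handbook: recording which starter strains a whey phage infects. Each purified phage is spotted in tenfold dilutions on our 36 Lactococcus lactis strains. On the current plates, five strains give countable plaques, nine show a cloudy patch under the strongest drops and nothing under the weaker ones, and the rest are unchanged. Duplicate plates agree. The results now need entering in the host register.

Enter the nine as undetermined. Cloudy patches can arise without replication, but a phage can also multiply while spreading too poorly to make plaques.

1. Infect an exponential broth culture of each at about 0.1 phage per cell and measure the starting titre. This low dose limits lysis from without and lets progeny stand out.
2. Include phage in sterile medium to track stability, phage with its propagation strain to confirm activity, and each strain alone to reveal resident phages.
3. Incubate for 24 hours under the strains' usual conditions, normally 30 °C, to allow repeated infection cycles.
4. Remove the cells and titrate on the propagation strain, because plaques can form there.
5. Calculate log10(final titre / starting titre) in two independent experiments, each in duplicate. Accept only a reproducible rise beyond titration error and any change in sterile medium, and repeat borderline cases.
6. Register those strains as hosts identified in broth. For the others, write "no amplification detected under these conditions". Many patches yield no rise, so counting them all would inflate the register.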